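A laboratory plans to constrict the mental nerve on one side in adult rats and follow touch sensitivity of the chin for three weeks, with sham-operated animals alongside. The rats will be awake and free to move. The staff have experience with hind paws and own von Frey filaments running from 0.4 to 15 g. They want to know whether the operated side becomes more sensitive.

**1. How can you reach the chin of a rat that investigates every approaching filament?**

Keep it eating. Spend about 12 days training it to rear and nibble a sweet biscuit continuously from your fingers, removing the food whenever it snatches. With ethical approval, fast it overnight, then test in the home cage while it eats.

**2. Will the existing filaments do?**

No. Thresholds during feeding can average about 16–32 g, so many rats would ignore the whole set. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Start at 8 g, stepping down after a flinch and up otherwise. Confirm with three baselines that your rats fall within this range, since it comes from one laboratory's male rats.

**3. Does a lower threshold on the operated side establish hypersensitivity?**

It does not. The uninjured side's threshold can roughly double within three weeks while the injured side stays unchanged. Compare each side with its own baseline and with shams, and claim hypersensitivity only if the operated side has fallen.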